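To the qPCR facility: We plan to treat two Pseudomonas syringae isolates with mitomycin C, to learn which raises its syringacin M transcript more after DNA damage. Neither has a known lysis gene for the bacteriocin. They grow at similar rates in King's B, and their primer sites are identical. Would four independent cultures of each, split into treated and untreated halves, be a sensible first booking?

The usual worry with two isolates is that the primers favour one, but your identical sites dispose of that.

I did pause at the use of an inducer on something that works outside the cell. A product can be made in quantity and never reach its destination, which misleads anyone who equates making it with using it. With syringacin M, mitomycin C raises transcription yet brings no suppression of a sensitive neighbour, probably because the protein stays in the producer. Competition assays therefore dry an established mixed culture to release it, and then let the survivors regrow.

For that to affect your answer, however, your measurement would have to depend on the protein getting out. You are asking about RNA, which we extract by breaking the cells open. The protein may well be trapped in both isolates without changing which responds more.

Please go ahead with mitomycin C and book the sixteen samples. We'll compare the fold increases, normalised to stable reference genes, as usual.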